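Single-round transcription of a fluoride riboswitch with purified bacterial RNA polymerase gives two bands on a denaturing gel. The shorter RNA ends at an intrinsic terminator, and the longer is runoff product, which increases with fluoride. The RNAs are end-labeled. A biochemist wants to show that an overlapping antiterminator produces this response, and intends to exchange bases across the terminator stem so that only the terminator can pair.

Each transcript carries one label, so the background-corrected bands give readthrough as R = runoff/(runoff + terminated).

Suppose a fraction A of transcripts antiterminates, and a fraction L of the remainder leaks through anyway. Then R = A + (1 − A)L.

Flipping pairs aims to make A zero, leaving R = L. That gives little runoff only if L stays small. However, four loop-end flips can raise L despite preserved pairing, GC content and U-tract. One measurement cannot separate the two unknowns.

Deleting the aptamer and the antiterminator's upstream strand forces A to zero, so that template estimates L. Make one for the wild type and every mutant.

Since extra flips can both lower A and raise L, add them singly from each end of the shared segment. Transcribe complete templates with and without fluoride. Seek the smallest mutants in both series for which L matches wild type within error and R stays near L in both conditions. Two or three flips may suffice, but that figure comes from one terminator in cells, so trust your measured L.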